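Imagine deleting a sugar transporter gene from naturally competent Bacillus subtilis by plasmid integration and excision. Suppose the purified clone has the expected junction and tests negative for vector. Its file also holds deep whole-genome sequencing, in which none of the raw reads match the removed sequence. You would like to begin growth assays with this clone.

**What would most people check first?** They would check the junction and vector loss, and both are satisfactory here.

**When does that leave a gap?** It does when nothing has examined the remaining genome. Competent bacteria edited this way can keep a copy elsewhere, although evidence is sparse, so PCR within the deleted sequence is normally the next thing to try.

**Does this clone need that PCR?** No. Deep sequencing would have yielded reads from the gene wherever it lay. Accept the knockout and begin the assays.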